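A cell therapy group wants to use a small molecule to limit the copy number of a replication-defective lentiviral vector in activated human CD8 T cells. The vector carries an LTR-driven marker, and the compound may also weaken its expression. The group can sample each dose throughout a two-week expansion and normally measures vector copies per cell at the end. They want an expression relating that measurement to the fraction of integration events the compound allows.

Let N(d) be the integrated copies per cell established at dose d. Let S(d,t) describe how their frequency changes through growth and survival by day t. The measured count is

I(d,t) = N(d) × S(d,t).

Normalizing to vehicle gives

I(d,t)/I(0,t) = [N(d)/N(0)] × [S(d,t)/S(0,t)].

Only the first factor is wanted. If expressing cells are outgrown and the compound silences proviruses, S falls fastest in vehicle. The second factor then exceeds one and can cancel or reverse the inhibition, however specific the assay.

Sampling must therefore precede most of that growth. Estimate the first factor as I(d,3)/I(0,3), using day 3 samples. Unintegrated DNA is still present then, so use nested Alu-LTR qPCR normalized to a single-copy gene.

Measure again on day 7 and define retention as R(d) = I(d,7)/I(d,3). Rearranging gives

I(d,7)/I(0,7) = [I(d,3)/I(0,3)] × [R(d)/R(0)].

Thus R(d)/R(0) is the inflation caused by waiting. Late sampling is acceptable if it stays near one across doses. Outgrowth is inferred from limited HIV reporter work, so measure retention for this vector, adding days 2 and 4 if precision matters.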